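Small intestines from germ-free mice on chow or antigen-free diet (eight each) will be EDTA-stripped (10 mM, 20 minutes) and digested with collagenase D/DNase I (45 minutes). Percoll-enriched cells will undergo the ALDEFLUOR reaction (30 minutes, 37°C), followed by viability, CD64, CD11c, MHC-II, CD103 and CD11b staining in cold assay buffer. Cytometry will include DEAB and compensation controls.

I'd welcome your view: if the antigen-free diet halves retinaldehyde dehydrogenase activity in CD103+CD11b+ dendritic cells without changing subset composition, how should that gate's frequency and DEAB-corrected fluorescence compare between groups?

ALDEFLUOR substrate diffuses into live cells, where aldehyde dehydrogenases convert it to a charged fluorescent product. Cold assay buffer limits efflux, preserving that signal during antibody staining. Could running the reaction first change the markers used for gating? Thirty minutes at 37°C adds little after a 45-minute digestion, is brief for turnover of CD103 or CD11b, and applies equally to both groups. This is the standard order and should not move cells between subsets.

The CD103+CD11b+ gate should therefore have a similar frequency in both groups, while its DEAB-subtracted mean fluorescence should be roughly half the chow value in antigen-free mice, within the assay's linear range.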